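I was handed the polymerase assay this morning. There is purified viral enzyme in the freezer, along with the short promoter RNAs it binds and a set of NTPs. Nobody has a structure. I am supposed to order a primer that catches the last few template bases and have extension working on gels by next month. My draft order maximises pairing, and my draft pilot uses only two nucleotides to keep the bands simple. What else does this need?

With so short an overlap, the protein decides which bases can pair. If it grips the template rigidly, a match beyond the base at +1, the incoming nucleotide site, may leave my primer badly seated. The NTP complementary to that base could then crowd it out. My pilot might omit exactly that NTP and approve a useless primer.

Lacking a structure, I will order overlaps of two and three on the same primer body. Each gets three reactions: one lacking the NTP for the suspected +1 base, if extension remains possible, one restoring it, and one with everything. Losing the band on restoration tells me to take the shorter overlap.

I also want unprimed and dinucleotide-primed reactions, read with labelled NTP. The first may be empty even with good enzyme. The second, complementary to template bases 1 and 2, tests activity. Stalled products should measure primer length plus last position copied minus overlap.

I should remember that competition is an inference from limited evidence. If my enzyme lets its template slide, both primers may work.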